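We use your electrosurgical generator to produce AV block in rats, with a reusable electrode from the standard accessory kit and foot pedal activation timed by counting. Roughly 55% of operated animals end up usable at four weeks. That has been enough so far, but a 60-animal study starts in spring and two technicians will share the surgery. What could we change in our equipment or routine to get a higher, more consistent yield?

Start by replacing the counting with timed delivery and standardizing the electrode. Both affect lesion size, and both will vary more with two operators. In order of priority:

1. Control the burn duration. Use a timed cutoff if your model has one, or confirm with us whether an external timer is compatible. Otherwise, use a metronome and have an assistant work the pedal.

2. Try a polished, blunt tip about 0.8 mm across. With the chest open, rest it on the myocardium between the aortic root fat pad and the aorta, without penetrating or touching the aorta. General-purpose tips around 2 mm tend to touch the aorta, while energized needles can stick and tear the heart on withdrawal, and either can cause fatal bleeding. Results vary between labs, so check bleeding and four-week yield in your pilot before switching. Clean the tip between burns and replace it when pitted, since char changes energy delivery.

3. Keep the circuit consistent. Fix the mode, power and, if monopolar, the return pad position on clipped skin, and blot the field dry. A smaller tip concentrates current, so work upward from low power on fresh cadaver hearts, then confirm in a pilot. For this tip in rats of about 200 g, use monopolar coagulation at 20 W for 5 seconds or 25 W for 3 seconds as a guide.

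4. Let the ECG set the endpoint. Require complete dissociation for 15 to 20 minutes before closing, with at most one repeat burn. Recheck on days 1, 7 and 28, because stunned tissue can recover.

5. Standardize recovery. Check for bleeding, evacuate the chest if opened, and provide oxygen, analgesia and warming to 37°C.

6. Train both technicians together. Agree landmarks on cadavers, then pilot about five animals each, within your approval. Have each operate on equal shares of every study group.

Before buying anything, sort your past failures by type. Failure to block usually means poor targeting, while recovered conduction suggests a marginal lesion. Bleeding points to a sticking tip, aortic contact, or excess depth or energy, and deaths with very slow escape rates may call for temporary pacing. If targeting remains the problem, locate a His potential before burning, using a recorder protected for electrosurgery.

Budget on your current yield until the pilot supports better. If you need 60 usable rats, that means about 110 operations at 55%, or 80 at 75%.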